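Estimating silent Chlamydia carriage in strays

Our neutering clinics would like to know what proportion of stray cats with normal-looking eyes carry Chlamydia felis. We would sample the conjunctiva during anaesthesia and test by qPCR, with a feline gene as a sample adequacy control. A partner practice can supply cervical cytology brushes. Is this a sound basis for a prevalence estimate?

I would change the collection device. Your negatives are only interpretable if the samples contain adequate material, and the stiffer tool is not the better source of cat DNA here. In uninflamed, Chlamydiaceae-negative eyes of anaesthetised cats, a particular small flocked swab, Copan's FLOQSwab, brings the host signal up about 2.5 cycles earlier on average than a cervical brush. That is five to six times more DNA.

Keep the swabs dry at −20 °C and process them with the Maxwell 16 Buccal Swab LEV kit, eluting in 50 µL. Set an adequacy cutoff for a single-copy gene such as albumin beforehand. Count Chlamydia-negative samples that fail it as inconclusive.

Flocked swabs do pick up chlamydial infection in cats with conjunctivitis, but nobody should promise you that they find more carriers than brushes. To establish that, you would need to compare both devices in infected cats.

Run the survey with flocked swabs for their host DNA yield, and report the proportion PCR-positive among interpretable samples, stating the device used.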